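A yeast biologist would naturally assume that if α-synuclein forms spots in lipid-defective cells, while soluble fluorescent protein stays diffuse, the spots reveal something about α-synuclein. Yet the fluorescent protein forms them too once it has a membrane anchor. These cells mishandle membrane-bound proteins in general.

A fly geneticist might equally blame a silenced gene when the energy sensor AMPK switches on in neurons. Yet silencing RNA aimed at nothing can switch it on, possibly through the silencing apparatus itself. Both researchers have mistaken an effect of a class of agents for the signature of one member.

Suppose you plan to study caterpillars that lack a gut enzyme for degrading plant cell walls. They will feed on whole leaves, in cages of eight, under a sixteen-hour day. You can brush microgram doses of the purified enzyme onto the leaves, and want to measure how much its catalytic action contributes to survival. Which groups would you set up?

One property is again being tested by introducing an entire molecule, whose commonplace properties come along and can be confused with it.

| System | Property of interest | What comes along | Fair substitute |
|---|---|---|---|
| Yeast | Protein identity | Membrane load | Anchored inert protein |
| Fly | Gene targeted | Expressed hairpin | Targetless hairpin |
| Caterpillar | Catalysis | Edible surface protein | Inactive protein |

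Here the passenger may be a benefit, so buffer alone could make catalysis look too valuable.

Leaf beetles unable to digest the pectin in cell walls are partly rescued by minute amounts of exposed protein, probably because so little else is available to them. For caterpillars, this needs checking.

- Run vehicle, active enzyme, boiled enzyme and albumin, with equal protein masses and one wetting agent.
- Verify that the boiled enzyme is inactive.
- Choose sample sizes assuming that both protein controls fall midway, allowing for shared cages.
- Read albumin versus vehicle as the protein effect, and active versus boiled enzyme as catalysis.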